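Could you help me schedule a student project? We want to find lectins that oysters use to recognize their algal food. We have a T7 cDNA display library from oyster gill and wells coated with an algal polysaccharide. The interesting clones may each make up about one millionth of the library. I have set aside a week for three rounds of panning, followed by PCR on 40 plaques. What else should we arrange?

Please arrange time for at least five rounds, with room for eight. Sugar-binding phage may gain only 10- to 15-fold per round overall. After three, your clone would be around 0.1–0.3% of the pool, and your student would miss it roughly nine times in ten.

To set the schedule, divide log(target odds / starting odds) by the log of the gain per round, taking odds as fraction/(1−fraction). Going from one millionth to 10% gives about five rounds, and a hundredfold rarer start adds about two.

I cannot vouch for that gain in your system. Run a known binder of your coating, diluted into empty phage at several ratios down to 10⁻⁶, and recalculate from its rise by plaque PCR.

For the library, load about 3,000 copies per clone, elute with competing sugar, and save every round. Watch for repeated band sizes, sequence them, and verify the purified proteins on a glycan array. Expect a short list, because extended panning narrows the pool and will not recover lectins that other clones outgrow.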